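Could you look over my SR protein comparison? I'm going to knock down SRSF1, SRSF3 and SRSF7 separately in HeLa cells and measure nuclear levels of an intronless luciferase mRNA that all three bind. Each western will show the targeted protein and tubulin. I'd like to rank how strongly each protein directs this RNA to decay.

Add RBM7, ZCCHC8 and MTR4 to your westerns. These form the nuclear exosome adaptor NEXT, which falls after SRSF3 knockdown in HeLa cells but is spared by SRSF1 or SRSF7 knockdown. SRSF3 could therefore top your ranking because those cells alone have lost this decay machinery, even though it binds your RNA.

If the subunits fall, report the abundance changes and state that SRSF3's effect could be direct, indirect or both. Leave SRSF3 out of any ranking of direct targeting until a test with NEXT intact separates those routes.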